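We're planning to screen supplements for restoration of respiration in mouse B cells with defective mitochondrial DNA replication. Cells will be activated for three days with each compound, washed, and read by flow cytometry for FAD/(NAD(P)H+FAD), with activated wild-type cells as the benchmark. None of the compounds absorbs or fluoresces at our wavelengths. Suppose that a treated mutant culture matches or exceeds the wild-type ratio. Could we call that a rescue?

Best answer: Optical interference is the standard objection to such screens, but your compounds are silent at those wavelengths.

The weak point is the assumption that you know which side of normal the untreated defect lies on. That expectation comes from short-term inhibition. A persistent fault can leave cells in quite a different state, probably through compensation, so that sick and healthy cells earn the same score for different reasons.

You expect the mutants to start low and be lifted by treatment. In fact, activated B cells with this defect can have near-resting NAD(P)H and a ratio already above wild type, despite consuming less oxygen. An inert supplement would then pass your test, while a real rescue might lower the ratio and be ranked beneath it. So that result alone would not show rescue. Experience varies among labs, and you need to see where your own mutants sit.

Before screening, measure vehicle-treated mutant and wild-type cells, both resting and activated. Equilibrate them for 45–60 minutes with and without glucose, and inspect NAD(P)H and FAD separately. For each candidate, record a baseline in a fixed glucose condition, add oligomycin titrated around 10 µM, and reread until steady. Look for the return of an NAD(P)H rise that vehicle-treated mutants lack, and call it rescue only once oxygen consumption agrees.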